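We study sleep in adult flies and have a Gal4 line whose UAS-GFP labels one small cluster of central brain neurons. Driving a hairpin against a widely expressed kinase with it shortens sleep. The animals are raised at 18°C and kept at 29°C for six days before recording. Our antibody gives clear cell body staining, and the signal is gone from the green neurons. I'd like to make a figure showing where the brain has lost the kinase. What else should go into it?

Add measurements from the cells that aren't green. Gal4 can make enough hairpin to remove a protein where its reporter is invisible, and knockdown during development may persist. In the ovary, for example, c587 depletes GFP-negative cap cells even after rearing at 18°C. That doesn't establish what your line does, so it needs its own map.

1. Prepare knockdown and driver-only flies exactly as for sleep recording, including the six warm days. Stain them together and image whole brains with identical settings.

2. Identify populations by anatomy and markers that don't depend on Gal4, such as Elav for neurons and Repo for glia. Score your cluster, its unlabeled neighbors and other identifiable groups that normally contain the kinase, especially those involved in sleep.

3. For each population, subtract background and divide the knockdown intensity by the intensity of the same population in controls. Comparing green cells with their neighbors is unsafe, because the neighbors may start at a different level or be depleted themselves. Use an internal reference only after confirming that it matches controls.

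4. Repeat with an independent hairpin, bearing in mind that a weaker one may affect a smaller territory.

5. Stain brains before the shift. Normal anatomy at 18°C doesn't show that kinase levels are normal. If loss has started, Gal80ts can limit it, although weak adult activity will remain possible once the flies are warmed.

6. Draw GFP expression and protein loss as separate layers. Mark each population as depleted, retained or unverified.

If you find loss only in the cluster, say so and list the other populations you examined. If it extends further, attribute the short sleep to the whole depleted set. To single out the cluster, you would then need another driver or a rescue restricted to those neurons, with staining to validate that tool as well.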